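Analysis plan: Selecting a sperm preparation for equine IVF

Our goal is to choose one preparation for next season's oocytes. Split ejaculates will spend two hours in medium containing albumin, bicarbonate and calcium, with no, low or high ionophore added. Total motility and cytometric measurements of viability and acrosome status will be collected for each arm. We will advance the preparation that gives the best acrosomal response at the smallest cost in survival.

Every sample will receive fixable viability dye and be fixed before being dispersed for cytometry. Motile sperm agglutinate in this medium and are gated out, so live staining can understate control survival by 20–30 percentage points and inflate total acrosome reaction. Ionophore immobilizes sperm and frees them from clumps, which could make a harmful dose look protective and win the selection.

We will stain one million sperm in 1 mL of PBS with 1 µL of dye for 30 minutes, then fix in 2% paraformaldehyde. After washing, cells will receive 1% Triton X-100 for 10 minutes, another wash, and FITC-PSA (about 37.5 µg/mL) in Accumax for 10 minutes. PSA-dim cells will count as reacted.

Before ranking preparations, we will subtract percent motile from percent membrane-intact. Deficits beyond about four points will prompt microscopy for remaining clumps. This check matters because the procedure has been validated in few stallions.

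We will then compare live reacted percentages and survival within ejaculates. The chosen preparation must also retain motility, since live reacted sperm may be unable to swim.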